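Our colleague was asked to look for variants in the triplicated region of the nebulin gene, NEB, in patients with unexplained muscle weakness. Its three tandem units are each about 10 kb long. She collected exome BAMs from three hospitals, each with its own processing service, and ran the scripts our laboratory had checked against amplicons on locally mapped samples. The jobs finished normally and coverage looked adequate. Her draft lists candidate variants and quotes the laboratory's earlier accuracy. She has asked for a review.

The main revision concerns the starting files. The scripts collect reads from the repeat and realign them to one unit, which can look like a fresh start. However, each hospital's genome alignment has already determined which reads are collected. A read left unmapped or placed elsewhere is lost, and a similar read wrongly placed inside can create a false variant. Adequate coverage excludes neither problem. The quoted accuracy belongs to the complete local pipeline, including its first alignment, and should come out of the draft.

I recommend the following rerun.

1. Compare each hospital's headers with the validated aligner, version, options and reference. Treat any difference or missing record as unvalidated, even if the software is described as equivalent.

2. For those samples, obtain raw reads, or group the entire BAM by read name and convert it to paired FASTQ. Converting only NEB would retain the original selection.

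3. Remap all reads to the whole genome with the validated pipeline. A hospital's files can be exempted only if a subset processed both ways gives matching calls.

4. Extract using strict boundaries around the triplication. Keep multimapping reads, because a mapping-quality filter would discard much of the true signal.

5. Realign to one unit and use a caller that accepts low fractions. With six copies in total, a variant in one should appear in roughly a sixth of reads.

6. Align the three reference units and flag positions where they differ as possible artifacts.

7. Compare a subset from each hospital with repeat-specific amplicon sequencing. Report F1 = 2TP/(2TP + FP + FN) by hospital, where TP counts shared calls, FP counts exome-only calls and FN counts amplicon-only calls.

The evidence for this sensitivity is slim and comes from LPA KIV-2, so its size in NEB is unknown. Comparing her current calls with the rerun will show it. Neither analysis can identify which copy carries a variant.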